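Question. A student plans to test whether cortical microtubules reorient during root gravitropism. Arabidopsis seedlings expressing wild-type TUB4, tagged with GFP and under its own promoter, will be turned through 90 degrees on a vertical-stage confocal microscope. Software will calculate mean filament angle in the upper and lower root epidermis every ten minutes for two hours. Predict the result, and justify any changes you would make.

Model answer. Laying seedlings flat for imaging would disturb the gravity stimulus, but the vertical stage removes that concern.

The measurement also assumes that fluorescence traces the polymer. Tagged subunits do so only in tissues that assemble them efficiently. Elsewhere they give a diffuse signal, to which software may still assign an angle.

Wild-type GFP-TUB4 is known to label microtubules in shoots while staying cytosolic in roots. The calculated angles will thus mainly reflect cell outlines and noise. Both flanks may look alike, and the student could wrongly report that no reorientation occurs.

The student should retain the native promoter and N-terminal GFP, but introduce T166A into tubulin. Replacing this threonine with alanine gives strong root labelling, probably by preventing its phosphorylation. About ten independent lines should be examined for distinct filaments in the root epidermis. Such lines reportedly grow normally, but the evidence is qualitative, so the chosen T166A line should match untransformed plants in elongation, skewing and cell-file twisting before it is used to study bending.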